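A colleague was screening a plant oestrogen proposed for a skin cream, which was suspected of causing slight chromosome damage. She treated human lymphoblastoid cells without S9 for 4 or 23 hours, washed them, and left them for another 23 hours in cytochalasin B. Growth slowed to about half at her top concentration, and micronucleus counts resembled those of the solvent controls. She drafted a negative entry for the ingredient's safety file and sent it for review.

Ending treatment within a day is the normal design, but it can miss compounds that slow division. Oestradiol can look negative that way in TK6 cells despite recovery and adequate toxicity. Delayed cells may need to reach mitosis with the compound still present, which time in clean medium cannot provide.

She should hold the entry and repeat both schedules alongside a third: expose for 48 hours, wash, add cytochalasin B at 4.5 µg/mL, and harvest 23 hours later. Each schedule needs time-matched controls, kept below one million cells/mL. She should find the top concentration afresh, aiming for half the control's population doublings in parallel cultures without cytochalasin B, because longer treatment can be far more toxic.

A significant, concentration-related rise beyond historical limits at acceptable toxicity counts even if it appears only after 48 hours. A negative entry requires three valid, negative schedules.

The explanation is unproven and the evidence concerns oestradiol, so her file should justify the longer treatment as a precaution. Running the schedules together will show whether it matters for this ingredient.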